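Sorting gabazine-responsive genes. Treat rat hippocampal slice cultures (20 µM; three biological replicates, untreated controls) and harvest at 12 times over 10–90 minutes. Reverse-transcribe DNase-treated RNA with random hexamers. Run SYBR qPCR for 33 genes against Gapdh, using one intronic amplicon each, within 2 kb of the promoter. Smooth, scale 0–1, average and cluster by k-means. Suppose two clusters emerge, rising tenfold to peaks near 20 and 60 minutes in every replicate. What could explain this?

Gabazine blocks GABA-A receptors and increases network firing, while intronic amplicons report short-lived pre-mRNA and so approximate ongoing transcription.

Primer position could create a false delay, because polymerase reaches distant sequences later. At roughly 2–4 kb per minute, however, it reaches all these amplicons within about a minute, and random hexamers do not require a finished transcript. A very long intron could retain signal until splicing, but a 40-minute shift would need roughly 100 kb of extra sequence. That might affect an individual gene but is unlikely to explain a whole cluster.

Scaling can also magnify noise, and k-means returns clusters regardless. Yet tenfold induction is about 3.3 cycles, against typical technical scatter of a few tenths, and the peaks recur in every replicate.

The likeliest explanation is two real waves of activity-induced transcription. The 20-minute group fits rapid immediate-early genes, with poised promoters activated by existing factors such as CREB and SRF. The 60-minute group may need sustained signalling, chromatin opening or newly made factors such as Fos. Repeating the experiment with cycloheximide would help distinguish delayed primary responses from secondary responses requiring new protein.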